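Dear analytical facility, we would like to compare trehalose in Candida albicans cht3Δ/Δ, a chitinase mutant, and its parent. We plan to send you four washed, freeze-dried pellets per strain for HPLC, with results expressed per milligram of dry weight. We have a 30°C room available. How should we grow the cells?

Comparing content in this mutant raises the question of whether several joined units will be recorded as one. That makes each unit seem too big, as when light scattering reads a clump of gene delivery particles as one large particle.

The mutant does cluster in YPD broth, at 30°C or 37°C, which inflates anything expressed per counted particle. For such work, both strains are grown at 30°C on Winge agar, where the defect isn't evident, for 24 hours, restreaked for 14 hours, and harvested into PBS.

However, that error requires a count, and your denominator is mass. A milligram of cells is a milligram whether they are attached or free. Use ordinary YPD broth at 30°C, harvest both strains at the same growth phase, wash and freeze-dry them as planned, and send us the pellets.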